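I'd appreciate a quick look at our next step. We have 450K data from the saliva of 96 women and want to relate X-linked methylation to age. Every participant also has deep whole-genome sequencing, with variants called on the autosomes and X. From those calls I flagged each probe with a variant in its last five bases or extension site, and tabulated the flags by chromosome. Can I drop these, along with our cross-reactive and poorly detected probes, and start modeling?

Dropping listed probes and moving on is the routine, and it fails when the list skips X, as the Chen 2013 polymorphic list does. Variant-affected X probes then survive despite large losses elsewhere. Your flags, though, come from your own participants' variants, X included, and you have already counted them by chromosome, so that gap is absent.

Go ahead as you propose. Remove the flagged, cross-reactive and poorly detected probes, report your variant criteria and existing tally, and fit the age models. You need no replacement list.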